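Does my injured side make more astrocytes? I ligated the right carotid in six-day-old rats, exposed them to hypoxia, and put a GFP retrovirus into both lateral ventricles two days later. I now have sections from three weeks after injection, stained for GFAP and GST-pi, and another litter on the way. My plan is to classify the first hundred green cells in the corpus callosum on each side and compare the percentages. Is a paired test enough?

Those percentages could have you reporting extra astrocytes where there are actually fewer. Stopping at a hundred hides the total, which will probably be lower on the right. Your virus labels dividing cells, mostly subventricular progenitors, and the insult kills many of them. Stem cells survive and expand, but are probably too rare to fill the gap.

Count all green cells in matched, systematically sampled callosal sections. For each rat, calculate R = injured total / contralateral total. Then use:

Astrocyte count ratio = R × (injured astrocyte fraction / contralateral astrocyte fraction).

A doubled share means more labeled astrocytes only if R exceeds 0.5. Report counts alongside fractions, and keep faint or double-negative cells separate because they may be immature.

Use the next litter to measure R 48 hours after injection, and include hypoxia-only shams to check your baseline. An early deficit suggests fewer founders or very early death, while a further decline suggests poorer survival or expansion. Even a real astrocyte gain does not prove fate switching, since selective death may have changed which lineages you followed.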